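## Hemozoin potency depends on the preparation

In at least one mouse macrophage line, aggregated hemozoin nanocrystals (about 0.1 µm) stimulate more per unit mass than parasite-sized synthetic crystals. They come from loosely controlled synthesis, such as rapid or unstirred acid addition. At 50 µg/ml, they boost IFNγ-induced nitric oxide up to threefold rather than about twofold, though the size of that gap is uncertain. They also induce more chemokine mRNA. Treating preparations as interchangeable risks mistaking a property of your batch for a property of malaria pigment.

This does not mean nanocrystals overestimate natural pigment. Acid-precipitated hemozoin of unmeasured size can underestimate it, giving less nitric oxide in IFNγ-treated mouse macrophage lines and missing the IL-1β and MMP-9 rise that natural pigment causes in human monocytes.

Greater surface area is a possible but unproven explanation for the nanocrystals' lead over larger synthetic crystals. Poor crystallinity could account for it instead.

## Smaller is not always stronger

Parasite-sized crystals and those four times larger boost nitric oxide similarly, although the larger ones generally induce less chemokine mRNA in mouse liver. There, nanocrystals induce the most by RNase protection, but have no general lead by qPCR. The ranking is unproven in primary macrophages and human phagocytes, so compare preparations in those cells yourself.

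## Making parasite-sized crystals

By default, use controlled synthesis:

1. Stir 500 mg hemin gently in 100 ml degassed 0.1 M NaOH for 30 minutes.
2. Add propionic acid dropwise over 20 minutes to about pH 4, still stirring.
3. Hold unstirred at 70°C for 18 hours.
4. Wash three times for 3 hours in 0.1 M sodium bicarbonate, alternating with water.
5. Alternate methanol and water washes three times, then vacuum-dry over phosphorus pentoxide.

This matches natural pigment's size and crystallinity, but does not guarantee matching activity.

The characteristic infrared bands do not distinguish these preparations. Workable batch criteria are uniform 0.8–1.0 µm crystals by scanning electron microscopy and (031) and (131) X-ray powder diffraction peaks about 0.3° wide at half height (Cu Kα), depending on your instrument.

## Deciding whether a batch will do

Run a doubtful batch beside a size-verified one in your cells at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ. Measure nitrite at 24 hours and your intended endpoint, since nitrite misses some differences and human monocytes can lack this response. If the batches repeatedly differ, switch to the verified material. If both respond and agree, keep yours for that readout only.

Before drawing conclusions about malaria, compare your batch with natural pigment at equal heme doses. If they match, use it as a stand-in for that readout. If they differ in either direction, report the gap and confirm key results with natural pigment.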